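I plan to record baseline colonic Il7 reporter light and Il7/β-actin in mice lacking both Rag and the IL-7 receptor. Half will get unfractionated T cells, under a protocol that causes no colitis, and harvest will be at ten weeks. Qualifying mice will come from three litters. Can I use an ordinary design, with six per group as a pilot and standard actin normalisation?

Litter differences are the obvious concern, but with three litters you can simply put both treatments in each. Your plan does resemble one in which a ratio misleads because treatment removes the tissue supplying both of its terms. In ordinary Rag-deficient mice, T cells can reverse epithelial overgrowth, dimming the gut while actin normalisation cancels the loss. Il7/β-actin can even rise, probably because IL-7 consumption relieves feedback repression. Labs differ on that result, so check it if you ever move to those hosts.

Both the overgrowth and the proposed feedback require the host's IL-7 receptor, however, and yours have none. There is no IL-7-driven excess of epithelium for T cells to remove. Go ahead with your pilot: randomise within litters, harvest both groups together, and normalise to actin as usual. Expect little change after transfer, and use the variation between mice to size later experiments.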